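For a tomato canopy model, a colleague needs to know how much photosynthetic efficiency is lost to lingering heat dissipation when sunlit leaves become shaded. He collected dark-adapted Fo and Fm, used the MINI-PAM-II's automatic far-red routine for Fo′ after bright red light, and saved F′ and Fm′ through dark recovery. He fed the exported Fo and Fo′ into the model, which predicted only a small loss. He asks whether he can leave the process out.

He cannot decide that yet. Shaded leaves have mostly open centres, so his predicted loss depends on the narrow gap between Fo and Fo′. This instrument's far-red can intensify the measuring light, narrowing that gap artificially and making lingering quenching seem cheap.

He should restore his settings, read an inert fluorescent target with and without far-red, and divide each far-red measurement by the resulting on/off ratio. Next he should take the photosystem I contribution off all readings, testing values around 30% of Fo if it is unknown. The quenching his model needs is then N = (Fo/Fo′ − 1) × Fm/Fo.

His recovery data offer a second estimate. For each leaf, he should keep points where centres have reopened and fit Fm/F′ − 1 against Fm/Fm′ − 1, using F′ from just before each pulse. Quenching barely relaxes within a pair, so the slope should agree with N divided by Fm/Fm′ − 1.

Once the estimates agree, he can rerun the model with open-centre efficiency P/(1 + P + N), where P = Fm/Fo − 1. Comparing this with a run at N = 0 will show whether the loss is negligible.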